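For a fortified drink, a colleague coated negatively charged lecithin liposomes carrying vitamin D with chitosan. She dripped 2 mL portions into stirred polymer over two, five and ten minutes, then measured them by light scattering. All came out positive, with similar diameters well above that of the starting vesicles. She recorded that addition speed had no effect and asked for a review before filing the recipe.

Make another batch in which the whole 2 mL enters excess chitosan in one quick push, with vigorous stirring. Even the two-minute addition leaves time for the first vesicles to become positive and bind negative ones still arriving. All three preparations could therefore be similarly clustered. Fast delivery probably helps by reversing every vesicle's charge almost together.

Alongside that injection, run an eight-second addition (250 µL/s) and the original drip, with replicates of each. Keep whichever reliably gives the smallest increase in diameter and polydispersity over bare liposomes. Positive zeta potential shows that chitosan adsorbed, but clusters would be positive too. Her conclusion stands only if the fastest delivery also fails to help. The benefit is established for a single Eudragit S100 formulation, so it needs measuring here.

Should the particles remain large, stir harder or dilute the vesicles, and separately try chitosan concentrations on either side of the present one. Too little allows aggregation, while more can increase size and broaden the distribution, at least with dripping.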